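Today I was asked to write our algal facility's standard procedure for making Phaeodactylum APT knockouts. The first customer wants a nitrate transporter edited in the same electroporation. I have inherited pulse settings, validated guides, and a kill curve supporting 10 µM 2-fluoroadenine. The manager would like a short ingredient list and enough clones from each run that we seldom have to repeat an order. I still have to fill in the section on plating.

The shortest recipe would be half-salinity L1 agar and the drug, but one more ingredient earns its place. I will specify 5 mg of adenine free base and 1.53 mg of 2-fluoroadenine per litre, because adenine brings substantially more knockouts through while keeping the plates selective.

I had better explain this in the procedure, or someone will delete it. They will notice that adenine damages the parent strain and that cells without APT have no obvious use for it. Neither observation predicts what happens to newly edited cells under selection. I will also warn against putting it in our wild-type stocks.

The schedule will be two days of drug-free recovery, plating of the whole sample at several densities, and at least a fortnight of growth. Restreaking and genotyping of both alleles at each target will follow.

These are working values with modest support. Our first run will therefore compare equal portions with and without adenine, scored as confirmed edited colonies per cell plated, with no-guide controls on each medium.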